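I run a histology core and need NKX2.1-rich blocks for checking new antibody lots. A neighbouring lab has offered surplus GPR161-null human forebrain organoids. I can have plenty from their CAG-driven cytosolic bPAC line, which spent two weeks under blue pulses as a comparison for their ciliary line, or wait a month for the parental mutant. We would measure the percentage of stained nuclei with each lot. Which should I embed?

Embedding the available batch could lead you to reject good antibody lots, because it may contain few NKX2.1-positive cells. Weeks of cytosolic bPAC stimulation push this mutant towards dorsal fate, as ciliary stimulation and forskolin do. Although the donors used it as a comparison, regard it as treated tissue.

Wait for the parental organoids, and stain a few siblings with a trusted lot before making blocks. The extent of the cytosolic effect is poorly established, so if you cannot wait, count positive nuclei in that batch with the trusted lot first.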